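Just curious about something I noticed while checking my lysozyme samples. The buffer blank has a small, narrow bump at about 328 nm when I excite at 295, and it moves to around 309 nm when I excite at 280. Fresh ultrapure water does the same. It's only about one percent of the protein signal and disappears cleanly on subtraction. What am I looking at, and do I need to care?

That's the Raman scattering peak of water, and nothing is wrong. A small fraction of the excitation light gives up energy to the water's O-H stretching vibration, about 3,400 cm⁻¹, and emerges at a longer wavelength. That predicts 328 nm for excitation at 295 nm and 309 nm for excitation at 280 nm, just as you see. A fluorescent contaminant would generally be broader and stay put when you changed the excitation.

At one percent of your signal, with clean subtraction, you can carry on using a blank recorded at the same settings. It only deserves attention in a few situations:

- With very dilute protein, it can distort the emission maximum or the 350/330 nm ratio if left unsubtracted. Exciting at 280 nm moves it further from the tryptophan peak.

- With strongly absorbing samples, the Raman peak is weaker than in the blank, so subtraction can leave a small dip. Keeping absorbance below about 0.1 at the excitation wavelength largely avoids this.

It also makes a handy instrument check. Record it in pure water now and then at fixed settings, and a falling height will warn you of an ageing lamp, while a shifted position suggests the wavelength calibration has drifted.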